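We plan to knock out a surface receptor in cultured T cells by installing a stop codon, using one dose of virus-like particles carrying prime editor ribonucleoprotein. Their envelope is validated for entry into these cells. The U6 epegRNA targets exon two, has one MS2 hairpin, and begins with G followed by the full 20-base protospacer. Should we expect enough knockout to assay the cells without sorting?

Entry is what people usually fear with T cells, but your envelope has that covered. I would look instead at how little time the cargo has to act. With a fixed, decaying stock of enzyme, anything that hampers assembly or slows the reaction reduces the final product, since no fresh enzyme arrives to finish the job.

Your guide carries one base beyond the normal spacer. That G probably impairs loading of an RNA already in short supply, and may slow nicking. You could be left with many receptor-positive cells and wrongly decide that sorting is unavoidable.

The loss varies by site, but reaches roughly three- to fivefold at some, so don't count on bulk knockout with this design. Shorten the spacer to 20 nucleotides, either keeping the protospacer's own first base or changing it to G. Ideally make both, titrate them beside the long version at equal particle numbers, and let day-three sequencing below saturation pick the guide.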